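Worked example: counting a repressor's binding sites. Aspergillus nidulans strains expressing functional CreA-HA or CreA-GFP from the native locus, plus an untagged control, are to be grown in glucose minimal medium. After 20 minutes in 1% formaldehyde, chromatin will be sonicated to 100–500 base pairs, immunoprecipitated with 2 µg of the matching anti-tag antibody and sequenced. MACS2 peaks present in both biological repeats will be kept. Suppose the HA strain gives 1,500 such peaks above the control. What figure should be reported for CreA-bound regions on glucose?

Formaldehyde fixes CreA to the DNA it occupies, and the antibody recovers those fragments through the tag. MACS2 then identifies regions enriched over the control. Comparison with the untagged strain discounts DNA that the antibody or beads recover without tagged CreA, while requiring both repeats removes sporadic peaks.

Could the list reflect HA more than CreA? The tag would have to alter where the protein binds, or the antibody would have to recover unrelated chromatin. The fusion is functional and expressed from its native locus, making substantially altered binding unlikely, and the control accounts for cross-reaction. Different antibody efficiencies may move some weak peaks across the threshold, so the GFP count need not match exactly. The well-occupied sites should be shared, and their overlap in the GFP strain provides corroboration.

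Report approximately 1,500 CreA-bound regions on glucose, defined as CreA-HA peaks enriched over the untagged control in both biological repeats.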